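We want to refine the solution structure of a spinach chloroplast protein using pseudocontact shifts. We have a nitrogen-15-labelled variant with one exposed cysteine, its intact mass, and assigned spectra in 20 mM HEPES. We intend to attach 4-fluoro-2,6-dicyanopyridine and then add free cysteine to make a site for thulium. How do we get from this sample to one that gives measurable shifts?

Work backwards from the signal. Pseudocontact shifts require a lanthanoid held at a defined position. The intended site forms when both nitriles of the attached dicyanopyridine have condensed with an aminothiol. Each molecule therefore passes through n = 0, 1 and 2 additions, with mass

M = M(protein) + 127 Da + n × 104 Da.

For penicillamine, replace 104 with 132. Only n = 2 is finished.

What determines n? Analogy with other cyanopyridines suggests that millimolar cysteine in neutral buffer is enough, but this reaction is much slower and depends on salt. With 10 mM cysteine overnight, expect n = 0 without NaCl and only n = 1 with 300 mM. Below 100 mM aminothiol, n tends to stay at 1. Reaching 2 promptly therefore takes both salt and concentrated aminothiol. Charge screening might explain the salt effect, but that is untested, and its size may differ between proteins.

The procedure follows from these requirements.

1. Attachment needs a free thiol, so reduce the protein and remove the reductant. React 50 µM protein with 250 µM 4-fluoro-2,6-dicyanopyridine overnight at pH 7.5 and 25 °C.
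2. Condensation needs salt, so remove excess reagent by exchange into 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl.
3. Incubate 50 µM conjugate for 30 minutes at 25 °C in **0.5 M cysteine and 300 mM NaCl**, with 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5.
4. Confirm a total gain of 335 Da. A gain of 127 or 231 Da calls for checking salt and cysteine concentrations first.
5. Only then return to low-salt HEPES. The tag absorbs at 280 nm, so calculate molar concentration as A280/[(ε(protein) + 6850 M⁻¹ cm⁻¹) × path length in cm].
6. Add about 0.6 thulium ions per tag, because substantially more can broaden signals and precipitate protein.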